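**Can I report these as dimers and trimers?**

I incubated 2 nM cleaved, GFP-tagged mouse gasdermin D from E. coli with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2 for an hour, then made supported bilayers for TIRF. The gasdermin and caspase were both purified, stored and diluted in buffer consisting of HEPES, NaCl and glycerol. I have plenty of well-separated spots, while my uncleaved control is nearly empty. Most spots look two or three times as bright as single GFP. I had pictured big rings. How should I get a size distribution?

**Best answer**

Go ahead and fit the brightness histogram against a monomeric GFP standard. Small assemblies are what you should expect at 2 nM.

I would hesitate if your incubation contained DTT, TCEP or 2-mercaptoethanol. At 1 mM, these can keep nanomolar gasdermin D from associating stably with membranes, so much of it washes away and you size only the remainder. Reductant can also arrive with the caspase. However, both of your proteins have been in HEPES, salt and glycerol throughout, so there is nothing to remove. Proceed as usual:

1. Record spots per area for the cleaved and uncleaved samples, correcting for any dilution made after incubation. Your nearly empty control supports cleavage-dependent binding.
2. Image monomeric GFP with the same laser power, exposure and camera settings as your samples.
3. Measure each isolated spot in the earliest frames, before much bleaching occurs, and subtract the local background.
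4. Fit the histogram with a sum of Gaussians centered at one, two, three and further multiples of the monomer brightness. Their relative areas give the apparent fractions.
5. Correct for dark tags. If a fraction p of your GFP is fluorescent, an assembly of n subunits shows k tags with probability C(n,k) × p^k × (1 − p)^(n − k). Assemblies with no working tag go unseen.
6. Repeat with independent preparations, and report density and size separately, along with the incubation concentration.

If you want larger assemblies, incubate at 20 nM and dilute afterward to separate the spots. If you want to claim functional pores, add a liposome leakage assay, since binding alone does not establish that.

Reports on reductant sensitivity vary between labs, so should a later experiment require one, check your own protein with and without it. Your present images can be analyzed as they are.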